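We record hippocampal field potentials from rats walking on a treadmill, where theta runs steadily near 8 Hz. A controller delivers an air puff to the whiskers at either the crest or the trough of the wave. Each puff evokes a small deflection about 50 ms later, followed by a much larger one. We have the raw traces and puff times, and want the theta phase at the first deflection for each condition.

Each trace is rhythm plus response, so filtering yields vectors R + E and −R + E. Zero-phase filtering draws on future samples, letting the large deflection enter E early. While E is small, the vectors oppose each other. Once E dominates, both point its way. Conditions correctly opposed at onset can thus look nearly aligned 50 ms later without any targeting failure.

Therefore, exclude the future. Fourier transform raw data ending at the first deflection, zero negative frequencies, double positive ones, multiply by a causal 6–10 Hz filter's complex response, invert, and read the final angle. This mostly shows where prestimulus theta was heading, so real resetting remains possible.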